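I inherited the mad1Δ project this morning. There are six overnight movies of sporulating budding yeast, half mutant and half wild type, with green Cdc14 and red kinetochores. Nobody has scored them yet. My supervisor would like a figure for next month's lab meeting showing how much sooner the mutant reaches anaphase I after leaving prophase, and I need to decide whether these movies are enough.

My endpoint is the trouble. Cells lacking Mad1 or Mad2, though not Mad3, frequently release Cdc14 before kinetochore splitting, so I would be calling anaphase before metaphase had begun. I need Rec8-GFP strains with red kinetochores, where I can mark anaphase at the first sudden, lasting drop in bulk Rec8.

One number won't do either, since mad1Δ reaches metaphase slowly and then gets through it quickly. My figure will show reclustering to splitting, splitting to Rec8 loss, and the total. The existing movies can supply the first interval.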